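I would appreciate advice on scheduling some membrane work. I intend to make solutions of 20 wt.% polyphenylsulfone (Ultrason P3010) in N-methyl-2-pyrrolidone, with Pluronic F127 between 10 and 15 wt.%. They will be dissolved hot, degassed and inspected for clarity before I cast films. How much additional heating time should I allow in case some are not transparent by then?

Allow time in a freezer instead. Those solutions will be cloudy, and extra heating will not clear them, because they demix as they warm. Complete your hot dissolution and degassing, cool and seal the flasks, and hold them at about −16 °C. Try one night, extending it if haze remains afterwards. They turn clear on returning to 20–25 °C, which they should do sealed and unheated. That clarity may be short-lived, so check each solution and cast it promptly at room temperature, without warming it to improve flow.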